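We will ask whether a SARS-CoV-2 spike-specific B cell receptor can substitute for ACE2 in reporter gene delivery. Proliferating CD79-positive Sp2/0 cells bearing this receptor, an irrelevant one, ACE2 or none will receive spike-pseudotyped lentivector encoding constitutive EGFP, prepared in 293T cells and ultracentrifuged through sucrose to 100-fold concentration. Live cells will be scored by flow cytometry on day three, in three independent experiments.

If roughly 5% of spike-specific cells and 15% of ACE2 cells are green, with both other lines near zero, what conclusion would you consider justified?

I'll follow the green signal from the producer cells. The 293T cells make EGFP protein as well as vector, and some ends up inside particles and vesicles. Sucrose leaves most free protein and plasmid behind, but particles and some vesicles pellet together. A spike-specific receptor could capture this material and turn cells green without gene delivery, and the irrelevant receptor wouldn't reveal that.

How much would survive to the measurement? Bound particles are shed, or internalised and largely degraded, with acidity quenching EGFP along the way. Whatever reaches the cytoplasm is diluted by roughly four or more divisions over three days. Carried protein should therefore leave at most a dim shift, whereas a delivered gene keeps producing EGFP. A distinct bright 5% would be hard to explain by carryover. A reverse transcriptase inhibitor would settle the matter if the cells were only faintly green.

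Next, the particle must fuse, reverse transcribe and express its cargo. The ACE2 line shows that these mouse cells support those steps, and the two negative lines show little entry without a spike-binding receptor. Some particles captured by the BCR probably end in lysosomes, and receptor abundance may differ between lines, so the percentages don't measure efficiency per receptor.

I would conclude that this BCR can substitute for ACE2 in spike-pseudotyped reporter delivery to Sp2/0 cells, giving about a third as many positive cells under these conditions. That doesn't establish an identical entry route, or infection of primary B cells by authentic SARS-CoV-2.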